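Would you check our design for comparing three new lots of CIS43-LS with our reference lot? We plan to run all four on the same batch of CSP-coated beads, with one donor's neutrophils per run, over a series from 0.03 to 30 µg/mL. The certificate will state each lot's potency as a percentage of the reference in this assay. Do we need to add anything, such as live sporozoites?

Your design is fine. Trouble comes when bead concentrations are used to choose doses for live parasites: potent anti-CSP antibodies drive uptake of P. berghei sporozoites bearing P. falciparum CSP at 5 ng/mL, where beads show little. You are reporting only relative potency on a shared bead batch, so no dose gets transferred between targets. Fit the curves, check that they are parallel, and divide the reference EC50 by each lot's EC50. Report that ratio as a percentage, and leave sporozoites out.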